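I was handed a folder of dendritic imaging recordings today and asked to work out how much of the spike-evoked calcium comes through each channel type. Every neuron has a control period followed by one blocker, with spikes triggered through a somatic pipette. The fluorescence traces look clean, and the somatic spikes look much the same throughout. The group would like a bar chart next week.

My instinct is to plot 1 − drug/control, but that assumes the dendrite saw the same spike twice. A steady soma can't tell me that.

What could go wrong? In proximal apical dendrites of mouse layer-5 cells, ML218 with NNC 55-0396 removes about a third of the calcium but also lowers the spike, so the loss needn't be mostly T-type influx. N-type block actually adds calcium there, because BK potassium channels lose their trigger and the spike broadens. Findings vary between labs, so I need to check our preparation.

I'll request voltage-dye recordings at our imaging site, at 20 kHz with identical drug delivery, in 8–10 cells per blocker. I'll compare heights, then subtract peak-aligned traces to find widening.

If calcium rises or the spike widens within 0.5 ms of its peak, I'll apply 1 μM iberiotoxin first and calculate 1 − both/iberiotoxin, remembering that this describes a broadened spike. If the spike shrinks, I'll leave that share unresolved and try an unrelated blocker.

Next week's chart will show unranked drug-sensitive fractions, with a note that spike changes may contribute.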